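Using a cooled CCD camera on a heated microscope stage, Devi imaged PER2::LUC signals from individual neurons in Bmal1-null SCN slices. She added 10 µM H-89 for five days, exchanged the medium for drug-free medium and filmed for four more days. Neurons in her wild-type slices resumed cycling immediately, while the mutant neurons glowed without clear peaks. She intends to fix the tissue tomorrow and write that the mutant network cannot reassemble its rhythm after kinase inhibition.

Devi should postpone fixation and wash the slices out again. Mutant SCN tissue kept for days in H-89 generally restarts only after a second medium change, and using a camera does not alter that. Neither the inhibitor's reversibility nor her wild-type result guarantees recovery after one exchange. She should move all slices, controls included, into fresh, warm, drug-free medium with 0.1 mM luciferin and film for at least another week, looking for repeated peaks. Evidence for this behavior is thin, so she should score both recovery periods before drawing her conclusion.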